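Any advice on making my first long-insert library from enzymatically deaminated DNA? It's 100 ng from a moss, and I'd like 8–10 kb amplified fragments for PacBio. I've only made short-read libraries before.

I'd ligate adapters, convert, amplify, and only then build the SMRTbell library. Expect 8–10 kb to be ambitious, with 4–6 kb a more likely first result, and rehearse on spare DNA. If your 100 ng is already deaminated, it needs a single-strand adapter method or targeted primers instead.

1. Check that the DNA is mostly above 20 kb and free of moss polysaccharides and phenolics. Add about 1% unmethylated lambda and a trace of CpG-methylated pUC19 as conversion and protection controls.
2. Shear to 10–12 kb with a g-TUBE or Megaruptor, skipping this if it is already that size. Use wide-bore tips from here on.
3. Repair damage, end-prep and ligate conversion-resistant adapters, such as EM-seq adapters. Repair matters because nicks become breaks on denaturation, although it can erase some methylation locally.
4. Clean up with about 0.45× beads, saving stringent size selection until after PCR. Avoid overdrying, and elute for 10 minutes at 37 °C.
5. Oxidize, denature and deaminate according to the kit, using freshly diluted iron and chilling promptly after denaturation.
6. Test small aliquots with a uracil-tolerant polymerase suited to long products. Include reactions with 100 µM each of dCTP and 5-methyl-dCTP and 200 µM of each other dNTP. This can rescue deaminated templates near 10 kb without changing the conversion pattern, but its benefit for whole-genome libraries is uncertain, so run standard dNTPs alongside. Compare extension at 60, 62 and 65 °C for 15 minutes, since converted DNA is so AT-rich that standard extension temperatures can fail. Leave out GC enhancers.
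7. Amplify the rest in four to eight reactions with the fewest cycles that suffice, usually 12–16. Extra cycles favor short fragments and chimeras.
8. Check the size, then select above 6–7 kb on a BluePippin if yield allows, or above roughly 3–5 kb with diluted AMPure PB beads. Aim for 0.5–1 µg for SMRTbell preparation, confirming the amount with your facility. Tell them if you used 5-methyl-dCTP, since the added methylation may affect basecalling.

Keep an aliquot from each stage so you can locate any loss of length, and analyze with a conversion-aware aligner, since PCR erases the native kinetic methylation signal.

If you mainly want an assembly, skip deamination and use PacBio's amplified low-input workflow. For methylation, accepting 5 kb inserts is better than overcycling.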